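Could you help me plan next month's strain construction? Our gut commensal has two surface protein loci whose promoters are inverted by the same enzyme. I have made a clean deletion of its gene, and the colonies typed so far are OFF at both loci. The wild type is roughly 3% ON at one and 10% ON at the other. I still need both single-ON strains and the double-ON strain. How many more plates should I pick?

I would stop picking. Deletion preserves the starting skew, so with independent switches, double-ON occurs at 0.3% and needs about 1,000 independent deletants for 95% odds. Put the recombinase, with a working promoter, on a replicating shuttle vector in your OFF/OFF mutant. This can even out the orientations, although support is limited to one species. Once PCR shows plenty of both orientations at each locus, drop selection in several cultures and patch for plasmid loss. Genotype about 30 cured clones initially, and keep those that lack the gene and hold their orientations through passage.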